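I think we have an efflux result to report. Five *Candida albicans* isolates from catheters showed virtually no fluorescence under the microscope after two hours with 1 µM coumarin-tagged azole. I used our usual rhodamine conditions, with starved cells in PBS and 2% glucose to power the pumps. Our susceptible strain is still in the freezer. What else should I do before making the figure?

Reporting efflux now could mistake failed loading for resistance. Your susceptible strain would probably be just as dark, because these azoles label poorly in PBS whether or not glucose is present. Thaw it and repeat with everything growing in YPAD, adding 1 µM probe directly for two hours before washing. Trust darkness only beside a bright susceptible control. Keep a buffer sample for comparison, as few strains underpin this advice. Check a time course before incubating longer, too. The probe acts as a drug, so a late surge may reflect membranes it has permeabilized.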